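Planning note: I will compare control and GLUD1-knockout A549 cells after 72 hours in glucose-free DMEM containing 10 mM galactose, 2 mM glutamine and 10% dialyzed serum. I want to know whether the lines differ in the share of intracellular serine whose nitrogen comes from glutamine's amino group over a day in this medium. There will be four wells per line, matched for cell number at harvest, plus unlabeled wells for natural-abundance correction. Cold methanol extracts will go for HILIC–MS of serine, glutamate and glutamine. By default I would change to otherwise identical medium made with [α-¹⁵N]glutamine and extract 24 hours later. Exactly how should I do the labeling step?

Your tracer suits the question. Glutaminase leaves the α-nitrogen on glutamate, and PSAT1 transfers it into the serine pathway. GLUD1 loss may change glutamate enrichment, but that is part of the effect you want to measure, and your glutamate data will help interpret it. Dialyzed serum contributes little unlabeled glutamine, and a complete medium change gives both lines the same starting enrichment, which spiking their spent media would not.

Failure to reach isotopic steady state is no objection, because you want the share after one day. Nor should you run out of tracer at ordinary densities, with 2 µmol supplied per milliliter.

The likeliest way to be misled is a false finding of no difference because serine barely labels. Standard DMEM contains 0.4 mM each of serine and glycine, and fresh medium restores an unlabeled reservoir far larger than the intracellular pool. Meanwhile, galactose supplies glycolytic intermediates slowly, restricting the 3-phosphoglycerate needed for serine synthesis. Enrichment could plausibly be a few percent or less, although that is my estimate. Omitting serine would raise it, but would also change synthesis and answer a question about a different medium. Dilution by imported serine belongs in your result.

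What matters, then, is measuring a small share reliably. Serine's natural M+1 signal is nearly 4%, mostly from ¹³C. Your unlabeled wells correct its average, but subtraction noise could obscure a small difference. Medium left on the cells would dilute the signal further.

Keep your default: at 72 hours, aspirate completely, add equal volumes of prewarmed, otherwise identical medium containing 2 mM [α-¹⁵N]glutamine, and extract 24 hours later, giving the unlabeled wells the same change. Rinse for a few seconds with ice-cold saline before adding methanol, and acquire at a resolution of about 60,000 or higher to separate ¹⁵N-serine from ¹³C-serine. The remaining risk is that both lines label too little to distinguish, which would give you only an upper bound on their shares.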